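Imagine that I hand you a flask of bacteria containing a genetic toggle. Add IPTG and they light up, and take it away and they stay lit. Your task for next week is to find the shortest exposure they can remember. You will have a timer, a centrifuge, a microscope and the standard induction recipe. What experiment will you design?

Many of you will follow the recipe and change only the timer. But that recipe is meant for inducer that stays in the flask. Take pTAK117, in E. coli PB103 growing in LB at 31 degrees. Two millimolar works perfectly well continuously, yet offer it for half an hour and the cells miss it. Offer ten millimolar for that same half hour, and around a third to a half remember. With the timer alone, your answer can be over twice as long as it should be.

Why? Possibly the extra inducer disables the repressor earlier and more thoroughly, but you can design the experiment without settling that.

Draw a table. Its rows are two, five, ten and twenty millimolar, and its columns are fifteen, thirty and sixty minutes. For every box, pulse, wash twice, regrow for three hours, and ask how many of at least five hundred cells outshine uninduced ones. With a different switch or host, first check whether a fivefold dose brings switching forward.

So change both variables next week, and hand in each minimum with its dose, the fraction that switched and how long after washing you looked.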